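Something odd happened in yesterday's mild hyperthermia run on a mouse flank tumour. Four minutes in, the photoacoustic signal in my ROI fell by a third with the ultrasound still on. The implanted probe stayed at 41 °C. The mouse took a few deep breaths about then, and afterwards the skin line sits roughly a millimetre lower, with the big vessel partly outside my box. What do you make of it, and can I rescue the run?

The mouse most likely shifted, carrying the vessel partly out of your box. A big vessel can dominate the ROI mean, so losing part of it could easily cost a third of the signal. The displaced skin line and steady 41 °C both point to motion, and the run is probably recoverable if you saved the frames.

1. Discard the frames during the deep breaths.
2. Register the later frames to the earlier ones using the skin line and vessel, or B-mode if you have it.
3. Re-extract the signal with the ROI following the tissue. If the step disappears, keep your original baseline.
4. If a step remains, check the vessel's shape and some unheated tissue. A changed shape suggests movement out of plane, which 2D registration cannot fix, while general dimming suggests altered illumination or coupling.
5. In either case, analyse the two segments separately, anchoring the second to the probe's 41 °C, and report the correction.

The tumour also moved relative to the ultrasound focus, so compare that millimetre with your focal width before assuming the whole target received the planned dose.

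Next time, check anaesthetic depth and core temperature before sonicating, support the flank without restricting breathing, and leave a generous margin around the vessel.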